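At first glance I'd have said that a Borrelia mutant which struggles in normal mice, but matches its parent in immunodeficient ones, lacks only a defence against adaptive immunity. Yet with fewer bacteria injected, it can struggle in those mice too. At the usual dose, both strains probably approach the most the host will carry.

Trypanosomes offer something similar. They multiply normally with most of their mitochondrial ATPase gone, having far more than they need. Blocking delivery of its substrate reveals the deficit, possibly by overtaxing what is left. Both organisms can be badly impaired and still reach an ordinary endpoint.

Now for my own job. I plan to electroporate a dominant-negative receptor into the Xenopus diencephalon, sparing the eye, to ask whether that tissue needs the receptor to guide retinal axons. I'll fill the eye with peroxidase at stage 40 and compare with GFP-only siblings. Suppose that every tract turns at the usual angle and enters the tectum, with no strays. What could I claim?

I too would be inferring full function from an endpoint that partial function can reach, and such endpoints make necessary parts seem optional. Tectal entry is my bacterial load, and the surplus of axons over the few needed to show a path is my spare ATPase. I could claim that some axons navigate correctly, but clearing the receptor might be a false negative.

I have no inoculum to lower, so I'll change what I measure. When cues fail at this turn, many axons often just stop, leaving a thinner tract with a normal course. I'll code the images, locate the turn from control landmarks, and divide the maximum width past it by the width at it, including every well-filled brain. If the ratio falls below the siblings' value, I'll rule out mere spreading at the turn and look for endings there before calling it a stall.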